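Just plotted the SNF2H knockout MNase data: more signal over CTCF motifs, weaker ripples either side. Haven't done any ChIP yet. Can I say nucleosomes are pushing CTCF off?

Not yet. SNF2H loss can reduce CTCF binding, but MNase can't tell you whether nucleosomes displace CTCF or fill in after it leaves. It also doesn't identify what is protecting the DNA.

I'd take it in this order:

1. Plot fragment length against position. Fragments under about 80 bp are likely CTCF footprints, but in light, unfixed digests, bound sites can also give central fragments of about 122 to 137 bp, tailing into the nucleosome range. These may be CTCF complexes or fragile nucleosomes and vary with protocol, so check your wild type. A central gain above that cluster, at roughly 162 to 188 bp, is better evidence for nucleosomes. Use motifs bound in wild type, oriented by strand, with unbound motifs as a control.
2. Compare ladders, insert sizes and replicates, since different digestion can change the central signal. SNF2H loss itself lengthens the repeat, so match on the mononucleosome fraction.
3. Do CTCF ChIP or CUT&RUN with a spike-in in both genotypes, plus a western to check CTCF levels. Sites gaining the most signal should lose the most CTCF. H3 ChIP on light and heavier digests would show whether the gain contains histones and how stable they are.
4. To get at cause, use acute SNF2H depletion with a time course, or rescue with wild-type and ATPase-dead protein. Nucleosomes arriving before CTCF leaves would support displacement, though simultaneous changes would leave it open.

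For now, you could write: "SNF2H loss increases MNase protection over CTCF motifs and weakens flanking nucleosome phasing, consistent with increased nucleosome occupancy at these sites."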